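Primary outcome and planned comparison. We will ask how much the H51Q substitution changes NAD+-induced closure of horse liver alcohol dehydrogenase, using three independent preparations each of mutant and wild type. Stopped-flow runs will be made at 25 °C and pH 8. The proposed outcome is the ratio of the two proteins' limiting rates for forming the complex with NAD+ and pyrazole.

Read as closure, that ratio would greatly overstate the defect. In H51Q, a ligand-specific step makes the limiting rate about 30-fold lower with pyrazole than with trifluoroethanol, and neither replication nor saturation corrects this.

Each preparation will therefore receive NAD+ and trap concentration series with both ligands. We will fit both step orders globally and exclude models needing very different constants across traps before trapping. The primary outcome will instead be the ratio of model-dependent closure constants from the global fits of trifluoroethanol fluorescence.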